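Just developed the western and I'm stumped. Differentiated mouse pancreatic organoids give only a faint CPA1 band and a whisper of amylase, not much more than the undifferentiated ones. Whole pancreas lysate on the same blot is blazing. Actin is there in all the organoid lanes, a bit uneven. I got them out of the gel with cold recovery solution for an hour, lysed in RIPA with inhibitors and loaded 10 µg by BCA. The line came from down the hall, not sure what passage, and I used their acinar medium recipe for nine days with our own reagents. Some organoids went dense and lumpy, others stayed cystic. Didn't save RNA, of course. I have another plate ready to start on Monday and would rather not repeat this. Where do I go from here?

My best bet is incomplete differentiation, given the mixed morphology and small gain over undifferentiated cells. Suspect a reagent or recipe difference first, then a late-passage line. Residual Matrigel may also have inflated your BCA, but underloading alone wouldn't explain weak induction. Whole pancreas will dwarf even good organoids.

Before Monday, go through the recipe with your neighbors, checking stock concentrations, timing and which expansion factors must be washed out. Ask for the passage number, some working medium, early-passage cells and a successful lysate. Stain your membrane with Ponceau too, since heavy bands around 200 kDa and above with little else suggest matrix carryover.

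On Monday, compare their medium with yours on small organoids, keeping an undifferentiated control. If only theirs works, replace your stocks. If both fail while their cells respond, switch to those cells, or derive a fresh line. Collect RNA at days 0, 4 and 9 for Cpa1, amylase, Ptf1a and Krt19, running day 4 straight away for an early hint.

If you had dexamethasone or picropodophyllin in throughout, add wells that get them for days 0 to 4 only. Both help start redifferentiation but can blunt the late rise in enzymes. The benefit may vary with the recipe, so judge by Cpa1 and amylase, as Krt19 falls either way.

If RNA rises well but protein stays faint, look at recovery and secretion. Add two or three cold PBS washes before lysis, load 20 µg against 0.1 to 0.5 µg of pancreas, and save spent medium for an amylase assay. Fix one dome as well, because CPA1 staining will reveal a responding minority that a western dilutes away.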